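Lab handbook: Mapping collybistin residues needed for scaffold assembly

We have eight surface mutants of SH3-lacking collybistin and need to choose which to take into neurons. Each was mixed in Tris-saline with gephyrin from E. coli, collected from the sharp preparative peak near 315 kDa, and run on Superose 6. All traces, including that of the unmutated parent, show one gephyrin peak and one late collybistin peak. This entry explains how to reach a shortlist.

Do not rank these traces, because even the parent failed to assemble. The 315 kDa pool contains trimers, which give no column-stable complex in plain buffer despite SH3 removal, probably because their E-domain dimerization is suppressed.

1. Repurify gephyrin and save the higher oligomers near 1.2 MDa separately. This matters most, since they assemble without additives.
2. Dissolve dried Folch fraction I brain lipids in buffer with 1% dodecyl maltoside (DDM). They rescue trimers and give the highest yield with higher oligomers.
3. Test parent collybistin with both pools, with and without lipid, to establish a positive control. Mix components at about 17 µM each, leave on ice for 30 minutes, and centrifuge.
4. Run Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl. Add 0.01% DDM for lipid samples to maintain micelles.
5. Run each protein alone with micelles, because lipid itself shifts collybistin.
6. Under one working condition, shortlist mutants that reduce both the void peak and collybistin's share of band intensity there. Void elution, apparently above 5 MDa, does not establish true mass.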